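Reading hastily, I'd have said that any cell taking up ethidium after stimulation of its P2X7 receptors had opened the receptor's large pore. But some cells admit this small dye and shut out the larger TO-PRO-3. Their permeability is more limited than the first dye suggests.

I could make a similar slip with pooled edits of essential bacterial genes. Variants found soon after editing look harmless, yet some vanish with further growth, probably because reserve enzyme capacity postpones the harm. Both assays award a pass before the hardest requirement has been tested.

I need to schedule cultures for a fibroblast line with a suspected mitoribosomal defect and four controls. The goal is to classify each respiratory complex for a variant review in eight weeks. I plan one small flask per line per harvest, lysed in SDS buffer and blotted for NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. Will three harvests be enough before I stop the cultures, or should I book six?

Either number would repeat a test of presence when my conclusion concerns function. If the failure lies beyond what I measure, replication only makes me surer of the wrong answer. MT-CO2 is my ethidium, or my early sequencing sample, and working complex IV is the requirement left untested.

Though mitoribosomes make it, MT-CO2 can stay normal in these cells despite complex IV deficiency and severe disease. How often is unknown. Six tidy blots with only NDUFB8 low could persuade the review that the defect is isolated and the variant a poor fit, and my denatured lysates would be useless for checking activity.

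I need a second kind of measurement, as with the dyes, since nothing says that sampling later would help. I'll keep three harvests, add flasks for undenatured pellets, and book respiratory chain enzyme assays now. Each harvest also gets a separate membrane for nuclear-encoded COX4, which would otherwise crowd NDUFB8 at about 17 kDa. I'll present complex IV as spared only if activity and several subunits are normal. If normal MT-CO2 is all I have by the review, I'll present it as undetermined.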